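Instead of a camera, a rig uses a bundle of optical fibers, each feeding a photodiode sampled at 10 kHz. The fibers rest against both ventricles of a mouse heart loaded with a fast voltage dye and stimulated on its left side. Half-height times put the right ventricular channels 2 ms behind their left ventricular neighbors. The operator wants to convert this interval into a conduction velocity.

Suppose a fiber sees the thin right wall rise by A over time T, followed by a slower rise B, probably septal. Half height becomes (A + B)/2, reached BT/(2A) late when B ≤ A, and later still otherwise. Expect roughly 2 ms, possibly this entire interval.

The steepest slope, however, stays within the first rise. Therefore, inspect each channel for two phases and retime all channels at their Savitzky–Golay derivative peak before calculating velocity. In practice, about half the error remains. These sizes are thinly supported, so check any remainder with unipolar electrodes.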